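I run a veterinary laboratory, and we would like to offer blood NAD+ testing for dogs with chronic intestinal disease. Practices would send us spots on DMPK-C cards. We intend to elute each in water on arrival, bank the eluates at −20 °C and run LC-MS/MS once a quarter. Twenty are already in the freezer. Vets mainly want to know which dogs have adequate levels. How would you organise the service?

Build it around stopping enzyme activity before samples are banked. Freezing in water is not enough: NAD+ can reach two to three times its initial concentration within a quarter, apparently formed from other blood metabolites. A depleted dog could then be reported as adequate, despite losses in transit.

Supply guanidinium-coated DMPK-B cards instead, and have them refrigerated and shipped cold. Process them on receipt, since even these lose about a fifth in a refrigerated month. Elute in 100 µL of water with labelled internal standard, then add 200 µL of acetonitrile before freezing. The resulting 67% solvent also protects eluates from any untreated cards you still receive.

The evidence is limited and may not transfer exactly to dogs. With several animals, including low-NAD+ ones, check transit time and freezer time separately. For each, 100 × stored concentration / initial concentration should be 85–115%. Confirm results near your cutoff against paired blood extracted straight away.

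Ask for new samples from those twenty dogs. Late addition of acetonitrile cannot remove NAD+ already formed, and no single divisor is reliable.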